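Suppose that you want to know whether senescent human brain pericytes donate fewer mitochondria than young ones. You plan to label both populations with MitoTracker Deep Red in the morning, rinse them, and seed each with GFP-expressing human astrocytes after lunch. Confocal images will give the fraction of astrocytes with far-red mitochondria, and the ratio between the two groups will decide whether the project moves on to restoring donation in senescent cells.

That ratio is meaningful only if the signal represents donated mitochondria. Freshly stained pericytes also pass dye passively to astrocytes, labeling the astrocytes' own mitochondria. A same-day comparison therefore mixes donation with dye spread, which could create or conceal a difference between groups. A day of washout virtually eliminates this passive staining and leaves donor mitochondria visible. Stain both populations the day before co-culture, wash them thoroughly, and rest them in dye-free growth medium for about 24 hours. Then wash again, add them to the astrocytes, and calculate the ratio from these cultures.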